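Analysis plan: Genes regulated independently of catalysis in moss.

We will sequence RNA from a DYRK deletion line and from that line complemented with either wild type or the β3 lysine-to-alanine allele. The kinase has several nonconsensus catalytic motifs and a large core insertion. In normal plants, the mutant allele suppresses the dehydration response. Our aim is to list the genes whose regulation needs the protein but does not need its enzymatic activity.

Gene classification will wait until the control allele has been assayed. On limited evidence, a divergent DYRK's lysine mutant can stay about half active despite dominant negativity, so genes restored by residual catalysis would be mislabelled as independent of it.

We will compare purified lysine, activation-loop and catalytic-aspartate mutants at equal amounts under linear conditions, scoring 100 × (mutant − mock)/(wild type − mock). A stable allele near background will be used for complementation, whether or not it is dominant negative. Only genes it restores at protein levels comparable to wild type will be listed.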